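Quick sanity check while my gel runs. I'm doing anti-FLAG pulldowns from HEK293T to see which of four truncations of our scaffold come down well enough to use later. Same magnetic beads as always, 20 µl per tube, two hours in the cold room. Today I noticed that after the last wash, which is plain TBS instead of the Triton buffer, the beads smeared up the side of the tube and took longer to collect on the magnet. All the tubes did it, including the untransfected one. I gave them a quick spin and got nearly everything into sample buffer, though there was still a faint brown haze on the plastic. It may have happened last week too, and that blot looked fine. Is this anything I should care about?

No, this is normal. Without detergent, magnetic beads tend to cling to polypropylene and collect more slowly, so smearing in the plain TBS wash is what you'd expect. It happened in the untransfected tube too, so there's no reason to blame your truncations. A faint haze is a small fraction of 20 µl of beads and won't change which constructs look usable.

If it annoys you next time, leave 0.02 to 0.05% Tween-20 or Triton in the last wash, which is fine for SDS-PAGE. If you later need detergent-free samples for mass spec, use low-binding tubes and the same quick spin before the magnet.

When the blot is done, compare each pulldown with its input, so you don't mistake low expression for poor capture.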